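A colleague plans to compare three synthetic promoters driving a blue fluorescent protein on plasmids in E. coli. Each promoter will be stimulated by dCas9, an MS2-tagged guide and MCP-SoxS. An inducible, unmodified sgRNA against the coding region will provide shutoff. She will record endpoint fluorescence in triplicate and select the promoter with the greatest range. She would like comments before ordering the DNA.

Add the activating guide's MS2 scaffold to the shutoff guide before placing the order. Its target can stay in the coding region, because a scaffolded guide downstream of the promoter represses even with MCP-SoxS in the cell.

As drafted, the plan risks making all three promoters look poor. Pairing an unmodified sgRNA with an activating scaffold on one gene leaves very little activation, even when the sgRNA is uninduced. Switching it on strongly depresses activation whether or not it has a target. Replication will not expose either effect, whereas identical scaffolds remedy both.

The plan also needs a version of each reporter with the shutoff site removed by synonymous changes, since experience with this effect varies from lab to lab. She should test every version with neither guide, each guide and both induced. Shutoff induction should spare the recoded reporter, and removing the site should make little difference to activation while shutoff is uninduced. She should also confirm sufficient repression, which may differ from that of an unmodified guide. I recommend proceeding with these changes.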